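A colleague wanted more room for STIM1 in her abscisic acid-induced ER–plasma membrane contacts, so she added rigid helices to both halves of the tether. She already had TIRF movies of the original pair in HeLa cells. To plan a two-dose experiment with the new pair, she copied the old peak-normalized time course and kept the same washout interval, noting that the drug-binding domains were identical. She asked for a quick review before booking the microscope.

The prediction needs redrawing. The longer tether's curve should rise sooner, fall later and end higher, even after normalization. Expect larger patches in roughly similar numbers. Sharing a dimerizer does not fix the lifetime of a whole contact, and arguing that short tethers hold longer by concentrating their partners gives the wrong order. Greater reach may engage more tethers, although that is unproven.

Her second dose could therefore arrive while many contacts remain. Even without spacers, the washout half-time is about an hour.

She should first record both pairs at matched dose and expression, since extra expression also enlarges contacts. She should segment the plasma membrane partner to obtain contact area fraction, because TIRF brightness also depends on gap width. She can then fit washout to A(t) = P + (A_peak − P)exp(−k_off·t), with P free, and report ln2/k_off and the residual fraction, (P − A₀)/(A_peak − A₀), where A₀ is baseline.

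Evidence covers only a few rigid lengths, so she must measure her own delay, extend the recording and verify baseline before redosing.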